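It is easy to read a mouse's short, wide steps as weakness. After spinal cord compression, however, the group with worse gait can do better at swimming and balancing on a rotating rod. Pain probably makes it walk guardedly. A measure that two traits can move cannot tell you which one differs.

Users of our operant chambers often ask a related question.

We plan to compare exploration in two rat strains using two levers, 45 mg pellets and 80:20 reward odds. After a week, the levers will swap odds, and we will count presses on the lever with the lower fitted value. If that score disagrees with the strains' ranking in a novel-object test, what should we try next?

The tasks may measure different things, but first examine what drives the lever score. Habit could imitate exploration here, as guarding seems to imitate weakness. The strain more attached to its trained lever would then look more adventurous.

After a swap, pressing the lower-valued lever usually means pressing the old favourite. We advise against merely moving to later trials, since habit can outlast value relearning by dozens of choices. Whether it does in your rats needs checking.

Reanalyse the plateau before the swap, when habit and value agree. If a strain's excess appears only afterwards, on its old lever, suspect habit or slow relearning. For the next cohort, consider a third response option, so that some choices are neither the best nor the habitual one.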